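A mosquito carrying a gene trap can glow even though primers find no trapped transcript. The trap joins host RNA to a fluorescent reporter, and splicing at an unplanned site can remove the primers' target while sparing the reporter.

Standard software for finding repetitive DNA also has a gap. It recognizes dispersed elements and short repeating units, so long tandem arrays can pass as nonrepetitive sequence. In each case, an unexpected form is scored as missing.

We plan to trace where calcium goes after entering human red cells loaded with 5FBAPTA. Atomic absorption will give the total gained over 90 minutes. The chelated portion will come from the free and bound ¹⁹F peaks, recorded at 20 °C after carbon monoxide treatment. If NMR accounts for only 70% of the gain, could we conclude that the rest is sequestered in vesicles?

That subtraction assumes that every chelated form is visible, since anything unseen gets assigned elsewhere.

| Detector | What escapes | False reading |
|---|---|---|
| Primers | Differently spliced RNA | No trapped transcript |
| Repeat search | Long arrays | Nonrepetitive DNA |
| Two NMR peaks | A broadened complex | Unchelated calcium |

The gap could therefore arise without any vesicles. At 20 °C, red cell spectra conceal a species that appears to be calcium–5FBAPTA bound to protein. Its share is only roughly known, but at about a third of chelated calcium it could explain the entire discrepancy.

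Wash the cells in calcium-free saline, freeze and thaw them, and record at 37 °C. Count the broad peak near 7.3 ppm as calcium-bound, including it in both the numerator and denominator of the bound fraction, and only then compare with atomic absorption.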